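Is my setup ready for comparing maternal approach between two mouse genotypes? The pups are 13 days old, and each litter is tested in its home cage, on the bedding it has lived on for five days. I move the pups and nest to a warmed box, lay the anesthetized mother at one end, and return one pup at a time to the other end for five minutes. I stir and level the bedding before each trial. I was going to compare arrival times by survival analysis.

Yes, you can go ahead. This test runs into trouble when pups are put on entirely clean bedding, where most may freeze even though their mother is present. That is why a washed test cage calls for some soiled home bedding in the floor. Your pups are walking on their own five-day-old bedding, so the familiar smell is already everywhere and there is nothing to add. Removing the nest and stirring also make it less likely that one patch will lure them away.

Keep the mother's position and the starting point constant, keep her warm, and balance testing order across genotypes, since siblings share the floor. Define arrival as entering a zone along her belly or back.

Your analysis is appropriate. Treat pups that have not arrived by 300 seconds as censored, test several per litter, and account for litter, for example with a shared frailty term in a Cox model. Report the proportion arriving, time in the zones, mean distance to the nearer zone and immobility along with the latencies.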